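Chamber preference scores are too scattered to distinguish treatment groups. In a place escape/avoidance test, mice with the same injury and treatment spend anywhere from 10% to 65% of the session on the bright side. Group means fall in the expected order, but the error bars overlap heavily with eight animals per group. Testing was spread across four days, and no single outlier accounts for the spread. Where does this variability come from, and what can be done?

Much of that spread is probably ordinary variation in dark preference and exploration, and eight mice per group is often too few for this assay. Record ten minutes of unstimulated preference before dosing and use it as a covariate. Make the last ten minutes of stimulation your main outcome, since whole-session averages include time before the mice have learned.

Differences between days come next. Plot your existing scores by day and testing order. If whole days shift together, include day in the model, provided the groups were spread across days. Next time, balance groups within each day and keep the measured light level, testing hours and acclimation constant.

Uneven stimulation or injury is the third candidate. Use one blinded operator, one filament and the same paw site every 15 seconds, and confirm hypersensitivity before randomizing. Check crossings in your videos too, because a mouse that parks on one side can give an extreme score without making much of a choice. If many barely cross, dim the light.

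If you used both sexes, plot each separately in five-minute bins. Females may not develop avoidance under settings that work in males, which session totals can hide. If injured vehicle mice of one sex don't shift toward the light, report that sex as inconclusive, since pooling would dilute any treatment effect.

Size the repeat from your observed standard deviation. Detecting a difference of one standard deviation with 80% power takes about 17 mice per group, so fewer, larger groups are the better investment. If injured and sham controls still overlap heavily, adjust filament force and lighting before testing more treatments.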